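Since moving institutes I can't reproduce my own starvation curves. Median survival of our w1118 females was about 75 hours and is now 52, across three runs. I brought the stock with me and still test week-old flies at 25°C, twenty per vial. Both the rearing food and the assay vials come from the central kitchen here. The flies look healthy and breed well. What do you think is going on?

I suspect the kitchen, most likely the rearing food. Yeast and sugar levels strongly affect fat storage and egg production, so flies can breed well yet starve a day sooner. Ask for both recipes first, though, because the assay vials are quicker to fix. Agar made with PBS or preservatives, or dried out in storage, can also shorten survival.

This week, split one cohort between kitchen vials and your own fresh 1% agar in deionised water, with five vials of twenty each. If your old vials contained minerals or buffer, include that recipe too, since the same reserves can give different survival times on different starvation media. If yours restore about 75 hours, pour your own from now on.

Meanwhile, rear flies on the old and new recipes at matched larval density for two generations, using the old yeast type if possible. Test both groups in both kitchen and homemade vials, and measure starting triglyceride. If survival follows the food, cook the old recipe for these experiments or accept the new baseline with concurrent controls.

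Put a logger beside the vials too, since an incubator running warm or dry hastens death. Aim for a true 25°C and about 60% humidity. Keep mating history as before, because it changes female survival, and allow a day or two after CO2.

Only if all that fails would I request a fresh copy of the stock from your old lab.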